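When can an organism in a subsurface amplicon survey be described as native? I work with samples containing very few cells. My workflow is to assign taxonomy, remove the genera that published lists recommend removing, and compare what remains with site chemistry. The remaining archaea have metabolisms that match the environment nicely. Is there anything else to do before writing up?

Yes, sequence your own field, extraction, and no-template controls using every primer set applied to the samples, making sure archaea are covered. The published lists grew out of bacteria-focused research, so archaeal contaminants pass straight through. Even methanogens occur in blanks, although their usual frequency is uncertain, and matching chemistry cannot distinguish them from natives. Check individual sequence variants in the raw counts. Reserve "probable resident" for those that recur in samples while staying absent from suitable controls. If you lack such controls, report the detection and leave its origin open.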